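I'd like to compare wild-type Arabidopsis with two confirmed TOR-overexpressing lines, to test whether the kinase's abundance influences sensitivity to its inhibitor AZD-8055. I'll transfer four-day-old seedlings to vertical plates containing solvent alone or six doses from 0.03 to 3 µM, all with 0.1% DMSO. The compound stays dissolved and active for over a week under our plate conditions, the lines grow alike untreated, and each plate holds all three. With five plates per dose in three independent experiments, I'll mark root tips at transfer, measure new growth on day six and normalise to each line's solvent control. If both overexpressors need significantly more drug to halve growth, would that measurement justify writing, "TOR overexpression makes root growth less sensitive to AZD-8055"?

The measurement is the length of root added after transfer, relative to the same line on solvent, so the question is whether anything besides reduced sensitivity could raise the dose that halves it.

A difference in vigour could, since a slow line may have less growth to lose. However, these lines grow alike untreated, each is normalised to its own control, and marking the tips excludes growth made before exposure. Drug decay could let roots recover, and precipitation could flatten the upper curve, but the compound stays dissolved and active for longer than the assay lasts. DMSO is constant, and any error in pouring or dosing a plate reaches all three genotypes. An insertion-site effect would be a credible explanation for one resistant line, but a poor one for the same shift in two.

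Could a real shift be missed or poorly estimated? Six doses across a hundredfold range average about 2.5-fold apart, close enough to interpolate a halving dose, and three independent experiments will show whether it reproduces. A very resistant line might not reach half inhibition by 3 µM. Provided the wild type did, that would give a lower bound on the shift and leave its direction clear.

The most serious remaining possibility is that root length does not report inhibition of the kinase itself. Extra TOR might leave more activity at a given dose, but it might also alter drug uptake, efflux or the dependence of growth on downstream signalling. The assay cannot separate these, which would matter if the sentence claimed that extra kinase titrates the inhibitor. Yet each is a route by which overexpression would make root growth less sensitive, and the sentence claims only that.

I therefore find no alternative that undermines the proposed wording. If both overexpressors need significantly more drug to halve growth, the statement is justified, and I recommend proceeding as planned.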